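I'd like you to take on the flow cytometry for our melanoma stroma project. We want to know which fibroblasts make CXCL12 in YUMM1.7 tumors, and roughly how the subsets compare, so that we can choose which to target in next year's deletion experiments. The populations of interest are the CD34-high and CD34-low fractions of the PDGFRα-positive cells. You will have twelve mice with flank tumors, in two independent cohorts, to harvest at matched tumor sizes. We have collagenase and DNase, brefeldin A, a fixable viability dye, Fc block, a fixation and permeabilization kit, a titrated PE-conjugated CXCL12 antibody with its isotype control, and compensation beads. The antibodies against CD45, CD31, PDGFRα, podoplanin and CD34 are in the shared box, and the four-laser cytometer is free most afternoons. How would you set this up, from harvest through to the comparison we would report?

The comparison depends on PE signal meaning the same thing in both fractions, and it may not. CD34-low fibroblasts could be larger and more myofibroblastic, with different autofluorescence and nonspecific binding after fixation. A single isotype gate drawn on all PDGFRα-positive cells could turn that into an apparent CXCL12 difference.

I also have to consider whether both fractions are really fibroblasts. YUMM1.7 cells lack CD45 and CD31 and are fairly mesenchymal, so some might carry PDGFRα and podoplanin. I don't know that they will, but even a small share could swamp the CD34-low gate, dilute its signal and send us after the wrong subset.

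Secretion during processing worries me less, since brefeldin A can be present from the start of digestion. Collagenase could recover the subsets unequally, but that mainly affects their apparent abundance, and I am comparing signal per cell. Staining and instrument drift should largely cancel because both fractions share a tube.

Could a true fibroblast stain specifically for CXCL12 without having made it? The chemokine is secreted and binds heparan sulfate and receptors, and staining after permeabilization detects protein both outside and inside. A subset coated by its neighbors could therefore look like a producer, and neither brefeldin A nor an isotype would expose that.

I'll harvest at matched sizes and keep brefeldin A present through collagenase and DNase digestion and incubation, four hours altogether. After viability dye, Fc block and lineage antibodies, I'll stain one aliquot for CXCL12 intact and cold, and another after fixation and permeabilization, each with its own isotype. I'll gate live, single, CD45-negative, CD31-negative, PDGFRα-positive cells, placing the gate to exclude cultured YUMM1.7 cells, and split on CD34.

I'll report background-corrected total minus surface signal, paired within mice and shown by cohort. Because fixation makes that subtraction approximate and internal protein may be endocytosed, I'll nominate a target only if qPCR on the sorted subsets agrees.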